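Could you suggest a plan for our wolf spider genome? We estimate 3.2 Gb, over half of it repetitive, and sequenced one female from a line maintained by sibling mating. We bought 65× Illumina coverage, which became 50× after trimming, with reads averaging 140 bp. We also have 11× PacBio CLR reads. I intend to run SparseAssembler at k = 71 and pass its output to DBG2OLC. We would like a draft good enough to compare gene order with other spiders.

In a repetitive genome, a short-read contig's depth indicates roughly how many genomic copies it represents. DBG2OLC finds long-read overlaps through shared contigs, so deep, collapsed repeats connect reads from unrelated places. Shallow contigs are often erroneous, and tiny ones hold few informative k-mers. Removing all three can make the assembly both longer and more contiguous, which makes steps 2 and 3 the priority.

1. Build the contigs without scaffolding, and tabulate their lengths and depths.

2. Plot depth against length and find the band containing the long contigs. Expected k-mer depth is C × (L − k + 1)/L, using trimmed coverage and read length. Yours is 50 × 70/140 = 25, but let the plot decide.

3. Keep contigs longer than 300 bp at half to 1.5 times the central depth, provisionally 12 to 38. Losing most contigs, and perhaps two-fifths of the bases, is tolerable because long reads can restore that sequence. Test a lower floor if residual heterozygosity produces a half-depth band.

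4. Run DBG2OLC on the survivors and long reads of at least 1 kb, starting with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on despite your low coverage.

5. Repeat with all contigs and the same settings. Support for filtering is limited, so measure your own gain.

6. Vary cutoffs and parameters, watching N50 and total length together. Set `LD 0` whenever the contigs change.

7. Call the consensus with the contig set used for that assembly, then polish with the Illumina reads.

8. Run BUSCO and map the short reads back, looking for high proper pairing and single peaks in depth and insert size. Misjoins and duplication can flatter the size statistics.

Repeats will remain incomplete, so the draft may fall well short of 3.2 Gb. Greater contiguity does not prove correct structure, so confirm surprising gene orders independently.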